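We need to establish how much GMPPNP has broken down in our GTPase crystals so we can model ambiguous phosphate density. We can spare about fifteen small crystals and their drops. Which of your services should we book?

I'm an AI assistant and have no services to book, but the one to request from a metabolomics or mass spectrometry facility is targeted nucleotide LC-MS/MS, using HILIC or ion-pair separation. Ask them to quantify GMPPNP, its phosphoramidate breakdown product GMPPN, GDP and GMP against standards. GMPPN and GDP differ by only one mass unit, so they need chromatographic separation or careful isotope correction.

Fifteen crystals should be enough. A 50 micron cube holds roughly 3 pmol of a small GTPase, giving about 50 pmol in total, although 20 micron cubes would total only about 3 pmol. At the upper end, ion-pair HPLC with UV detection at 254 nm is a cheaper alternative, and the shared guanine chromophore lets you read fractions directly from peak areas. Phosphorus NMR needs far more material.

Have the facility establish sensitivity with standards before you harvest. Then pass the crystals quickly through two or three drops of nucleotide-free mother liquor and dissolve them in about 10 to 20 microlitres of cold water or neutral ammonium acetate. Make three pools of five if sensitivity allows, or one pool otherwise. Release the nucleotide with cold methanol or acetonitrile, spin, and store the supernatant at minus 80 °C. Avoid acid and heat, which degrade GMPPNP, and tell the facility about any PEG or phosphate.

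Submit the drop liquid, final wash and original stock separately, plus fresh GMPPNP taken through the same extraction to measure handling losses. The drops can't substitute for crystals, because the protein may preferentially bind one species. Match the crystals' age to the one you collected from.

Use the measured fractions as starting occupancies, and check them against an omit map, keeping the gamma phosphate B factors close to those of its neighbours. If the assay finds mostly intact GMPPNP, weak density points to disorder. If it finds mostly GMPPN or GDP, model that and consider water or free phosphate in the gamma site.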